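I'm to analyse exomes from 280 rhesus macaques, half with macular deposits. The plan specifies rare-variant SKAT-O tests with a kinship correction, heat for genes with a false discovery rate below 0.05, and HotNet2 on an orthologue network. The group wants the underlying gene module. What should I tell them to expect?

Candidates are being dropped on one score before any second evidence is heard. A bar set for conspicuous cases selectively removes quiet ones. FTMap's standard probe count similarly dismisses real receptor pockets, probably partly because their probes are split among neighbouring spots.

Here the quiet cases are causal genes with few carriers, which HotNet2 won't retrieve once cold. I suspect we'd see a stunted module, or too few genes to run.

Since it only filters my list, I'll propose −log p heat for network genes with q < 0.5, falling back on the top 20 if fewer pass. Going to 50 or 100 risks mostly false output. This rule rests on simulated human data, so I'll test both cutoffs on modules planted in our macaque genotypes, where the looser should recover more.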